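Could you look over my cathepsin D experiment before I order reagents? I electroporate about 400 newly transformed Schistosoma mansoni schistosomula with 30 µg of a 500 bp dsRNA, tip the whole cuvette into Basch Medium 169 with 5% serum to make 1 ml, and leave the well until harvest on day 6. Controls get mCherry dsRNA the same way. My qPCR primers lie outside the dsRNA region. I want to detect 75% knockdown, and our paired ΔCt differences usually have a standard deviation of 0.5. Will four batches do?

Yes, go ahead with four independent batches.

Delivery becomes a worry when these larvae are washed straight after the pulse. Long dsRNA silences them mainly through continued soaking, probably because they swallow it, so washing leaves little gut knockdown and only about half for tegument genes. You transfer the whole cuvette, which keeps your worms in 30 µg/ml for six days. That dose generally gives 75% or more in both tissues, with or without a pulse, so your expected effect is reasonable.

Use the ordinary power calculation. Knockdown of 75% corresponds to d = −log2(1 − 0.75) = 2 cycles. For 80% power at two-sided 5% significance, you need roughly 8(s/d)² + 2 batches. With s = 0.5, that means three or four in practice.

Split each batch between target and mCherry dsRNA, normalise to your reference gene, and run a paired t-test on ΔCt. Experience with delivery is mixed across laboratories, so check that your first batch shows roughly the expected two-cycle shift.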